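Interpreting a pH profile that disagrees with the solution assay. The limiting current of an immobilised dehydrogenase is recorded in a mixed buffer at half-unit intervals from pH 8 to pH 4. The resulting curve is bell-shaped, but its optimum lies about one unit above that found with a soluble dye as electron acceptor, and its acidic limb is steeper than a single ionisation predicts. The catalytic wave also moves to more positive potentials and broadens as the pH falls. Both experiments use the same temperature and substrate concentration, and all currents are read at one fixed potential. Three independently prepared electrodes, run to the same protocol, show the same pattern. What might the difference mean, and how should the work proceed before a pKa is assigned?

The difference may well come from the protocol, so no pKa should be assigned yet. The leading suspect is cumulative film loss or acid inactivation. Some proteins are irreversibly inactivated on an electrode at a pH they tolerate in solution, probably because the surface distorts them. Every electrode was run from pH 8 downwards, so any loss would steepen the acidic limb and push the optimum upwards, reproducibly.

The fixed potential is the next concern. Assuming substrate oxidation, a wave that moves positive and broadens can leave the reading point below the plateau, producing the same distortion. Check this first by rereading the existing voltammograms on their plateaus, extending the scans if necessary.

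Then run fresh films over the mild range in shuffled order, returning to pH 7 after each point. Normalise modest losses to the bracketing readings. Approach the acidic end in small steps, using a fresh film with brief exposure for each point. Compare recovery at pH 7 with a control given identical swaps at constant pH. A clear shortfall indicates irreversible loss, so exclude that point and retire the film. If dissolved enzyme survives the same exposure, try another surface to extend the range. At both usable extremes, double the substrate concentration and vary the rotation or stirring to check saturation and transport.

A shift that survives these controls could reflect different rate-limiting steps, since either dye reduction or interfacial electron transfer may control the rate. Try a second dye, and higher ionic strength to screen surface charge, which alters local pH. Fit only reversible, plateau data, allow two protonations if the steepness persists, and report the results as apparent pKa values.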